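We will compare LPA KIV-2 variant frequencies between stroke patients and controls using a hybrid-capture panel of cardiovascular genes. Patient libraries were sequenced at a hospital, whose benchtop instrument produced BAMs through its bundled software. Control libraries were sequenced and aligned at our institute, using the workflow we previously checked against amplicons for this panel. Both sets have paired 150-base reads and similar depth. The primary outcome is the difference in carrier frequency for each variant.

Both groups will pass through the institute's validated genome alignment before repeat reads are selected. Capture collects similar kringles along with KIV-2, leaving the first aligner to separate them. Applying one caller to both sets of BAMs would preserve any differences in that separation, because single-unit realignment neither restores lost reads nor removes intruders. Since alignment source coincides with disease status, the errors could look like associations.

We will obtain the hospital's raw reads, or group its complete BAMs by read name and export paired FASTQ. All reads, including off-target and unmapped ones, will be mapped to the whole genome with the validated aligner, version, options, and reference. We will then extract strict, subtype-matched regions with multimappers retained, realign to one unit, and call down to about 1%.

The size of the effect for this panel is unknown. We will compare a subset from each site with repeat-specific amplicons, using F1 = 2TP/(2TP + FP + FN), where TP, FP, and FN count confirmed, false, and missed variants, before comparing carrier frequencies.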